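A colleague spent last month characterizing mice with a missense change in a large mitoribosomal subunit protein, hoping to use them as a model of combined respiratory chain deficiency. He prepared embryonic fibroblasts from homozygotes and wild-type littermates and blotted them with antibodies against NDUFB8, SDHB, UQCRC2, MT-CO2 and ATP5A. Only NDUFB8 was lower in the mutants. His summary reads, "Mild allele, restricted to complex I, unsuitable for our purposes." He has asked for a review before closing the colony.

That summary could mislabel a combined deficiency as an isolated one and discard the very model he wants. Its only evidence for healthy complex IV is MT-CO2. In fibroblasts with defective mitoribosomes, this protein can stay at wild-type levels while the complex loses other subunits and activity. Its preservation does not show that an allele is mild, either.

The colony should stay open until two measurements are complete. The first is a respiratory chain enzyme assay, including cytochrome c oxidase, against a wild-type reference range. The second is a blot for nuclear-encoded COX4 in independent cultures. At roughly 17 kDa, COX4 lies close to NDUFB8, so he should give it its own membrane and normalize to total protein. It cannot serve as a loading control.

Activity below the range means that complex IV is deficient, whatever MT-CO2 shows. Reproducibly low COX4 means that its abundance is reduced. He can call it spared only if activity and several subunits are normal.

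If resources allow, he should add whole-cell proteomics and plot log2(mutant/wild-type mean) for each protein, grouped by complex and by ribosomal subunit. A shift across a group can expose a modest complex III loss that blotting misses. Complex II should hold steady, while both ribosomal subunits may decline.

To attribute any deficits to the allele, he should introduce wild-type cDNA or empty vector into both genotypes and calculate mutant/wild-type ratios within each vector. Only the cDNA should improve them. Uncoupled respiration belongs among the readouts, because basal respiration may recover little.

This concern rests on a few human cases and may not apply to every mouse allele, but the assays above will settle it for his cells. He should also examine heart and skeletal muscle before judging the animals, since those tissues may be more affected than fibroblasts.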